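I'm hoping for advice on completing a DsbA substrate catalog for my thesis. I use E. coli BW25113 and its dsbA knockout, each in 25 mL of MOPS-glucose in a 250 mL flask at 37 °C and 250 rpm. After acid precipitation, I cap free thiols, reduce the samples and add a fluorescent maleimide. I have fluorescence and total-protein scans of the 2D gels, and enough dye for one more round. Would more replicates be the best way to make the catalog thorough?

Spend that dye on replicates that include oxygen-limited cultures. Your flasks provide enough oxygen for some substrates to form disulfides in the knockout, leaving differences too small to pass your cutoff however often you repeat them.

Fill 15 mL screw-cap tubes completely with thinly inoculated medium, seal them, and incubate both strains beside your usual flasks. Try OD600 0.01–0.02 without shaking, though that starting point needs piloting. Track duplicate tubes, leaving the sample tubes shut until OD600 0.4 or just before growth flattens. Then immediately put 1.8 mL into 200 µL of ice-cold 100% (w/v) TCA, and allow at least 20 minutes on ice before your normal workup.

Normalize both scans to cytoplasmic spots such as EF-Tu and GroEL. Within each growth condition, shortlist envelope proteins with conserved cysteine pairs whose fluorescence per protein is consistently at least 1.5 times higher in the parent. Note missing spots as well.

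This effect may vary with strain, so verify that sealing makes the knockout's OmpA much dimmer. Record which condition revealed each entry.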